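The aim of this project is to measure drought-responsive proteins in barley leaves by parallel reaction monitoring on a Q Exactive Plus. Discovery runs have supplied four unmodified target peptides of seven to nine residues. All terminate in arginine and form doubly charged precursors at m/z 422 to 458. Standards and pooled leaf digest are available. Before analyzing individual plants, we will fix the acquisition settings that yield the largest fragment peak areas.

Direct collision energy will be increased from the instrument minimum of 10, in increments of 2, until fragment areas clearly decrease. We expect maxima at 10-12, probably because such peptides cleave readily and further energy depletes useful fragments. A search centered on normalized energy 27, nominally 21-22 here, would miss that region. An interior peak will not be required. Any curve that falls from the outset will be assigned 10 and reported as limited by the instrument. Because the supporting evidence is sparse, each peptide's own curve will determine its setting.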